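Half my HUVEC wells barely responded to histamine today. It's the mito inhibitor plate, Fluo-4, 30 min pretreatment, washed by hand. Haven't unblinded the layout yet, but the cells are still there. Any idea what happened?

My first guess is a real inhibitor effect, since mitochondrial poisons can suppress endothelial calcium release even with ATP maintained. Uneven washing or loading comes next.

Before unblinding, map the failures and fix your exclusion criteria using raw baselines. Failures following treatment suggest biology, while those following pipetting order suggest handling. Dim wells suggest poor loading or dye leakage. Bright ones suggest calcium was already high from drug stress or washing shear.

If the plate is still fresh, add 100 µM histamine to a few failed wells to catch missed additions, then 5 µM ionomycin. A strong ionomycin rise clears the dye.

Next time, scatter vehicle wells throughout, wash gently with warm buffer containing glucose, and never drain wells completely. If only inhibitor wells fail, try five to ten minutes of pretreatment.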